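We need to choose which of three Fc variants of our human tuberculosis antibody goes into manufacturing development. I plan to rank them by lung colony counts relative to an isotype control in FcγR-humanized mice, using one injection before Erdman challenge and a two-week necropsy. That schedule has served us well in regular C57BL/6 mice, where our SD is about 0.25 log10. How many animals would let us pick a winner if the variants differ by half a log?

Settle the necropsy date first, because the ranking depends on it. At two weeks, humanized mice can carry fewer bacteria than regular C57BL/6 even without treatment, although they catch up by about four. Starting from a low control burden, all three variants could approach the detection limit and look alike.

Plan on day 21, giving 50 μg intraperitoneally on days −1 and 10. That should finish ahead of the anti-human response expected around weeks four to five, which paired sera can confirm.

Support for this date is limited to one laboratory. Given the manufacturing decision, first infect untreated mice of both strains together and sample seven or eight of each at two, three and four weeks. Adopt the earliest time when humanized burdens are near wild-type levels and well above detection.

Then replace your 0.25 with the humanized SD at that time. For 80% power, use 16 × (SD/0.5)² mice per arm. An SD of 0.5 would require sixteen, and more if you adjust for multiple comparisons. Name a winner only if control burdens left room to separate the candidates.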